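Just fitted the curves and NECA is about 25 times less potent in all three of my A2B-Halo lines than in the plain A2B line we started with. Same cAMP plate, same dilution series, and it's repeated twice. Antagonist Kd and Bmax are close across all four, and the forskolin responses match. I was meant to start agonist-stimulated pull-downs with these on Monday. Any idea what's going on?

My best bet is that Halo is impairing coupling to Gs, especially if it's on the C terminus. That puts a bulky protein on the side where Gs binds, and it can cost agonist potency while leaving antagonist affinity intact. Three lines argue against a clonal quirk, and your controls largely exclude receptor number and cyclase capacity. Antagonist binding doesn't test activation, and receptor reserve can hide poor coupling behind a normal maximum.

The other good candidate is intracellular retention, because Bmax in membranes includes internal receptors. Check by imaging with a cell-permeant Halo ligand, or compare permeant and impermeant ligands if the tag is extracellular. An N-terminal tag could also reduce agonist affinity, which NECA competition binding with GTP present would reveal. Normal surface expression and NECA affinity would point to coupling.

Run untransfected parental cells too. HEK293 cells, in particular, have endogenous A2B, so the remaining response might not come from the fusion at all.

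I'd postpone Monday's main experiment, since more NECA can fill the receptors but won't repair coupling, and missing partners would be uninterpretable. Instead, transiently compare plain A2B with Halo at the other end, a longer flexible linker, and a small N-terminal FLAG or HA tag, at matched expression. A short N terminus without a signal peptide can still carry a sizeable tag, as in A2A, though that needs checking for A2B. The small tag is the safest fallback for pull-downs. Run full NECA curves, since one saturating dose can hide the defect. Take forward whichever restores potency to within about threefold with a comparable maximum, and use the current lines meanwhile to work out solubilisation and capture.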